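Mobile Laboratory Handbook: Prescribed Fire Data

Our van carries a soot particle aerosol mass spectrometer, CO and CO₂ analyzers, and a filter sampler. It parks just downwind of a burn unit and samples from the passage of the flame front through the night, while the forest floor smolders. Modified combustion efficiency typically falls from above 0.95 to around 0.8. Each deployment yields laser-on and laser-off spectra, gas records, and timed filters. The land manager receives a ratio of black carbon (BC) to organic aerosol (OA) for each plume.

Count only C₁⁺ through C₄⁺ as BC. This choice can change a nighttime result roughly tenfold.

1. Fit the carbon clusters through C₂₅⁺ at high resolution. Separate C₅⁺ from C₂H₄O₂⁺, because both fall at m/z 60.

2. Assign the clusters at m/z 12, 24, 36 and 48 to BC in every plume. During smoldering, C₅⁺ and larger ions can supply about 90% of the cluster signal, probably because the 1064 nm laser chars organics. C₅⁺ contributes most, so even the customary C₁⁺–C₅⁺ sum is unsafe. Neither better fitting nor laser-off subtraction removes carbon made by the laser.

3. Constrain C₁⁺ from C₃⁺ using the calibrant's ratio, because organics also produce C₁⁺.

4. Calculate BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE) from nitrate-equivalent signals. CE is collection efficiency, and RIE is the relative ionization efficiency of BC. Derive RIE from these four ions so that calibration and sample match.

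5. Divide by OA from the same laser-on periods. Laser-off OA tends to be lower and can inflate the ratio.

6. Plot Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against combustion efficiency to identify affected plumes. Values nearing 0.9 with strong C₅⁺ suggest the artifact.

7. Obtain thermal-optical elemental carbon (EC) and organic carbon (OC) for both fire phases. Correct OC for adsorbed vapor with quartz behind Teflon. Compare four-ion and all-cluster BC/OA with EC/(1.8 × OC), replacing 1.8 with measured OA/OC if available. Both should agree reasonably during flaming, but only the four-ion ratio during smoldering. A single-particle soot photometer is less independent, since its laser can also char organics.

Always complete the filter check, because support for the cutoff is limited and concerns the ratio, not absolute BC mass. Do not apply it unchecked to fullerene-rich soot, whose large clusters are real.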